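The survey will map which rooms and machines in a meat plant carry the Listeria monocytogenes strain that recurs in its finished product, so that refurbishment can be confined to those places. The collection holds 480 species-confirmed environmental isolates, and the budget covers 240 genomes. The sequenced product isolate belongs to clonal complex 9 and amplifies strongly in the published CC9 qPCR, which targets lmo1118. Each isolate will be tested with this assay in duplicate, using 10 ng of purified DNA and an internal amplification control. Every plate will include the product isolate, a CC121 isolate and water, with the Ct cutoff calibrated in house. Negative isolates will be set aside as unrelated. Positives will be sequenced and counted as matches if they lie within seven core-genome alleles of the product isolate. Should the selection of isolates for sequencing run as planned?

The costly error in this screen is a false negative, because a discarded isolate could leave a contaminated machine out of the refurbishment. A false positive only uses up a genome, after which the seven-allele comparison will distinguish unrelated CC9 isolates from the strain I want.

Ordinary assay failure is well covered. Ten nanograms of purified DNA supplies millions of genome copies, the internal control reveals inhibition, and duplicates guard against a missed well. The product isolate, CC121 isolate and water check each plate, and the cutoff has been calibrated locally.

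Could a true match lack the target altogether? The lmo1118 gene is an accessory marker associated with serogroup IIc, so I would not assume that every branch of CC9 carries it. Nor can I assume it within my own strain. Recent common ancestry would suggest otherwise, but it has been found experimentally that isolates only a few alleles apart can differ in whether they carry lmo1118. The loss is often negligible, yet it can affect a sizeable minority of a plant's resident clone. How widely that happens is poorly known, and one strongly amplifying product isolate cannot tell me whether it happens here. A machine colonized by such a variant would give clean duplicate negatives and escape refurbishment.

I will not run the selection as planned. I will keep the CC9 positives and put the negatives through assays for CC121 and the other complexes common in meat plants, starting with the most frequent. Only a clear positive for another complex, judged against an in-house cutoff, will remove an isolate. The unassigned remainder should be small enough to sequence, and their reads will show whether the gene has been lost here. The rest of my 240 genomes will go to positives spread across locations, with any unsequenced candidates listed as unresolved. I will count every isolate within seven alleles as a match, with or without lmo1118.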